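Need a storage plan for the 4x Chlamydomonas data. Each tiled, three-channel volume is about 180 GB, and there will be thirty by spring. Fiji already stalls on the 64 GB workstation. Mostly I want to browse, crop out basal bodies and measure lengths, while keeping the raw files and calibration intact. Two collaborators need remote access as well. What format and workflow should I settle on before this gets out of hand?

I'd keep the original files as a read-only archive and work from one stitched, multiresolution OME-Zarr per volume. Viewers then load only the chunks on screen, so 64 GB is plenty.

Thirty volumes is 5.4 TB raw, and working copies with pyramids could bring that to about 12 TB before compression. Ask for 20 TB of institutional storage, with a separate backup of the raw files and their checksums. A 2 to 4 TB local NVMe drive will handle current work.

Stitch in BigStitcher and fuse to OME-Zarr, or convert already stitched files with bioformats2raw. Start with chunks of 64 by 256 by 256 voxels in z, y and x, one channel per chunk, lossless Blosc/Zstd compression and twofold downsampling. Version 0.4 is widely supported, while 0.5 with sharding is better if your server limits file counts and your viewers can read it.

Browse in MoBIE or BigDataViewer within Fiji, or napari if you prefer Python. Mark basal bodies, export full-resolution crops as OME-TIFF, and measure those in 3D, since projections shorten tilted structures. Avoid any on tile seams, or crop them from the original tile. Keep the physical voxel size in the metadata and apply each gel's measured expansion factor only in the results table, so nobody corrects twice. Record the source volume and coordinates for every crop.

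For your collaborators, put the Zarrs on read-only S3-compatible storage or an HTTPS server with access control, so they can stream them. Globus suits bulk transfers, whereas sync services such as Dropbox struggle with so many small files. If your institute already runs OMERO, use that with pyramidal OME-TIFF for easier permissions and annotations. BigDataViewer HDF5 is also good if everyone can use Fiji by remote desktop.

Before converting everything, take one volume all the way through, check voxel sizes and a known length against the original, and have a collaborator open it. Calibration is easily lost on export, especially the z step.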